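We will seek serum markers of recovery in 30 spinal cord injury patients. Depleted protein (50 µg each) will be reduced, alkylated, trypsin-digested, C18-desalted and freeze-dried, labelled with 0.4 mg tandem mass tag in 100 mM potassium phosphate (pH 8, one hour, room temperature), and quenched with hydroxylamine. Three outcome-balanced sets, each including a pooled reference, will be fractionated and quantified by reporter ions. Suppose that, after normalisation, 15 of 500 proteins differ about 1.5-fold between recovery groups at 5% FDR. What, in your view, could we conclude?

Let's follow the peptides into the labelling tube and ask whether anything stops the tag from reacting. C18 cleanup removes amine buffers and leftover reducing and alkylating agents, and freeze-drying removes most volatile acid. Phosphate has no competing amine, and 100 mM should hold the pH near 8. With an eightfold mass excess of tag for an hour, we expect nearly complete labelling. A shortfall across a channel would mostly normalise away, and to fake our result it would have to affect particular proteins by about a third while tracking recovery. That is unlikely in balanced sets.

Could the other reagents do harm? Hydroxylamine consumes spare tag and strips unwanted esters from serine, threonine and tyrosine, while leaving the intended amides intact. Phosphate would suppress electrospray, but it washes out during routine desalting or reversed-phase fractionation.

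Depletion can also remove proteins bound to albumin or antibodies, but every sample gets the same treatment, so this mainly limits what we see.

We can therefore conclude that these 15 proteins are credible candidate markers associated with recovery, with roughly one false discovery expected. Co-isolation tends to compress reporter ratios, so the true differences may exceed 1.5-fold. Predictive value, including independence from initial injury severity, needs a targeted assay in new patients.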